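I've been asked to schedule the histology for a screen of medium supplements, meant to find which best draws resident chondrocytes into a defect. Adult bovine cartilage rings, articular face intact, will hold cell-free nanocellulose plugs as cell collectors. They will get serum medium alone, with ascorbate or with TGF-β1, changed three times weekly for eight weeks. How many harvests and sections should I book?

That depends on what a section must tell me. I'm ranking treatments by one number, while giving them two months to alter the specimen in other ways. If one of those alterations also moves the number, it will be credited to the property I meant to measure. Food scientists meet this when heat-set legume gels containing calcium crush easily and seem to have a weak protein network, though trapped air is probably responsible.

What else moves my count? The ease with which cells get out of the ring. Cultured cartilage can shed its thin surface layer, apparently freeing chondrocytes, and TGF-β1 can limit the shedding. Plain medium could win my screen by letting the tissue decay. Labs differ on this, so the schedule must let me check it.

Every section therefore needs an erosion grade beside its plug count. I'll book fresh rings as a baseline, then harvests at two, four and eight weeks from several animals, all cut vertically through both articular surface and plug. I'll grade them blind, from 0 for smooth to 3 for complete surface loss, and summarize each ring once. A pilot should show how many rings I need to compare counts at similar grades and times, alongside the unadjusted comparison. Any supplement giving fewer cells and a smoother surface stays on the shortlist.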